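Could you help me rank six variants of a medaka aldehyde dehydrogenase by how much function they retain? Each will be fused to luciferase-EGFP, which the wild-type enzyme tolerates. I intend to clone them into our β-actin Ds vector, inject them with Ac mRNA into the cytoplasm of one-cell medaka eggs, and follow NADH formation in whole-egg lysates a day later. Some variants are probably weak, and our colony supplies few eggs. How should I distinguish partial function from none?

Telling weak variants from inactive ones requires signal well above the eggs' own activity, so settle yield before cloning.

Build the panel in an ef1αA Ds vector and inject the yolk. That pairing should supply about 3.5 times the activity of your planned route, since lysis also releases enzyme produced outside the embryo. A cytoplasmic pilot would miss this, as ef1αA, β-actin and capped mRNA look alike there. Of these, ef1αA alone benefits much from yolk delivery.

1. Check the advantage with wild-type enzyme at both sites, because the supporting evidence covers a single reporter and strain.
2. Give each egg 2–4 nL of plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL. Budget for about two-thirds surviving instead of four-fifths.
3. After one day at 28°C, homogenize 40 fluorescent eggs, yolk included, per 50 µL of buffer and clear the lysate.
4. Calculate (sample rate − uninjected rate) ÷ luciferase activity in the same sample, using equal total protein, and express this relative to wild type.

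Report variants indistinguishable from background as below detection.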